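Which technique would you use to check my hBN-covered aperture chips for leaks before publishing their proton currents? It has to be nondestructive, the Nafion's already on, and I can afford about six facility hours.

I'd use scanning electrochemical cell microscopy (SECCM). It works with Nafion on the back, provided the hBN face is exposed, and locates pinholes as intense local proton currents.

Use a roughly 200 nm pipette with 0.1 M HCl, hopping in 200 to 300 nm steps, with the Nafion hydrated and the bias within your usual range. I'd divide the time like this:

- Spend 90 minutes on setup and a bare Nafion aperture, which shows what a leak looks like.
- Spend three and a half hours mapping the chips you'll publish, including aperture rims and some surrounding support.
- Keep an hour for repeating suspicious spots or checking them by AFM.

Repeatable spots approaching the bare Nafion current indicate holes. Weaker activity along wrinkles and rims can be intrinsic, and SECCM alone cannot exclude atomic defects.

Monolayer wrinkles may also carry real current over the support, probably through water beneath them. Before calling such a line a leak, check by AFM whether it follows a wrinkle to an aperture, even a neighbouring one.

If SECCM isn't available, gentle tapping AFM will find tears and cracks, though it cannot prove a seal. A helium leak test can reveal cracks through thin Nafion, but the polymer restricts flow and may hide the smallest leaks. The Raman signal of hBN is too weak to reveal pinholes.

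If Nafion covers both faces, neither probe can reach the crystal. In that case, test whether current scales with aperture area across several devices, using bare and thick hBN controls. Either way, screen optically beforehand to save facility time.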